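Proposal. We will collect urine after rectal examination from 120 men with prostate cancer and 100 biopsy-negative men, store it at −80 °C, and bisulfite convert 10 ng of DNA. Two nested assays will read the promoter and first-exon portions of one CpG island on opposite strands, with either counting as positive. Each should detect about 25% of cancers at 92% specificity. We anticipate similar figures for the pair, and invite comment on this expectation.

Review. The projection passes from a property of the source to the behaviour of two tests on a trace sample of it. That step is unsafe when the source arrives in scattered pieces. Features that always occur together in the original need not occur together in a tiny portion, and chance capture probably separates the results.

A tumor may be methylated throughout this island while its few surviving fragments represent only the promoter or only the exon. Patchy methylation or assay error could also contribute. The proposal is therefore likely to understate sensitivity and overstate specificity.

The authors should expect the assays to detect substantially different men, as often happens in low-input urine even with examination beforehand. Each should find 30 of the 120 cancers, so independence gives 30 + 30 − 900/120 = 52.5. A modest reduction for shared shedding gives 30 + 0.7 × 22.5, about 46 men, or 38%. Eight false positives per assay similarly become about 13, lowering specificity to 87%.

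Please substitute these figures and describe the multiplier as provisional, since it has a narrow evidential base. A pilot on real urine should estimate it as the observed gain over the better assay divided by the gain under independence, and establish whether the additional cancers justify the additional false alarms.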